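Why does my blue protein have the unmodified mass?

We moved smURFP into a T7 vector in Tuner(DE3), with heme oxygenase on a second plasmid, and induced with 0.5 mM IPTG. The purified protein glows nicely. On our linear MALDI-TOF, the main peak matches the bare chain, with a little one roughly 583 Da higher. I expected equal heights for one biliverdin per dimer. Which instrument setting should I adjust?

Adjust the IPTG first. Your sample is probably mostly empty protein, and the loaded minority supplies the glow. Equal peaks are not a property of smURFP. Heavy expression can leave empty chains outnumbering loaded ones severalfold, apparently because biliverdin production lags. Gentle expression can reverse the ratio, with both sites filled in many dimers.

Compare 0.5 mM with 0.05 mM IPTG. The evidence is limited and concerns arabinose induction, so your T7 system may need further titration.

For each batch, estimate the loaded fraction as the heavier peak's intensity divided by the sum of both, assuming they ionize alike. MALDI gives a rough comparison. Confirm it by denaturing intact LC-MS, deconvoluting across the elution of both forms, and choose by loading as well as milligrams.

To get close to complete loading, take a well-loaded batch and shake it at 40 µM with 400 µM biliverdin in PBS and 10% fetal bovine serum for 24 hours at 37 °C. Repurify it, on nickel if it is His-tagged, and confirm that the lighter peak has dwindled.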